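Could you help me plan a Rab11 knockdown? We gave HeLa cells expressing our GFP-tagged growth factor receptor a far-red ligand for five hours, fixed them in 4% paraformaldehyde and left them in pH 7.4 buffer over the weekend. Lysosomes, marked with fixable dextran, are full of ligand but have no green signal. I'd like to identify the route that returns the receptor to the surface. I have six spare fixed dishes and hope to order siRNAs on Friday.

Permeabilize three spare dishes before ordering anything. Your knockdown assumes that the receptor escapes lysosomes, but GFP can remain invisible there even after fixation and neutral storage. Lingering acid may be responsible, although that is unproven and the evidence is narrow.

Give those dishes 20 minutes in saponin (0.25 mg/mL, neutral PBS, room temperature). Image all six in neutral buffer with unchanged settings, and compare background-subtracted GFP inside dextran spots.

If green emerges, the tag reached lysosomes, so reconsider the knockdown. Otherwise, try anti-receptor staining and lysosomal protease inhibitors before pursuing recycling.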